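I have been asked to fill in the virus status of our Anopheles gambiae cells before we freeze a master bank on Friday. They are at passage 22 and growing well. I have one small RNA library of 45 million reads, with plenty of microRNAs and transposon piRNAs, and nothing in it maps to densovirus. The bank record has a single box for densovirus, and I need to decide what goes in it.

I should test this very stock by PCR or RT-PCR, and until then write "undetermined; no viral small RNAs detected." My library shows only what the silencing pathways processed. One infected stock can yield abundant densoviral small RNAs while another of the same line yields none. How often is unknown, so I have to check ours. Healthy growth and good microRNA counts cannot clear it, and more depth won't find RNAs that were never made.

I'll make random-primed cDNA from total RNA and amplify two viral regions plus ribosomal protein S7, alongside positive, water and no-reverse-transcriptase controls. Since viral DNA can carry over, I need untreated, DNase-treated and RNase-treated aliquots. A product that survives DNase and needs reverse transcriptase means transcripts, while one that survives RNase means DNA. Both amplicons should agree, and if I suspect an integrated fragment, I'll try regions elsewhere in the viral genome.

That box needs splitting into infection status and small RNA response. A confirmed positive overrides my empty alignment. Only a controlled negative earns "virus not detected."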